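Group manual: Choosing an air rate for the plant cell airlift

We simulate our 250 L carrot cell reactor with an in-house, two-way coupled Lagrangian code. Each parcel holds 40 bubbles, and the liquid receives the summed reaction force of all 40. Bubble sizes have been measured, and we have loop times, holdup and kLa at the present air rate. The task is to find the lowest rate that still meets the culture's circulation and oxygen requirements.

1. Use the existing force treatment. Parcels weaken bubble-driven flow when a solver multiplies one bubble's force by N^n, with N bubbles per parcel and n below 1. Under the square-root default that M-Star has used, parcels of this size would lose nearly half the circulation with little change in kLa. Our code sums all 40 forces, so n is already 1 and the velocities need no correction.

2. Build the baseline at the present air rate. Enter the measured bubble sizes, fill height and broth properties, because these determine buoyancy and resistance around the loop.

3. Run until holdup and downcomer velocity level off, then average over several circuits. Including the start-up period would bias both quantities.

4. Make the routine resolution checks on grid, time step and parcel size. Compare velocity, holdup and kLa separately with individual tracking, in a reduced geometry if necessary. Keep parcels as small as the budget allows, since large ones can understate interfacial area even when the force is complete.

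5. Confirm that the free surface is stable and that no cell has a gas fraction above one. Either fault would make the output unreliable.

6. Calculate loop time as liquid volume divided by downcomer liquid flow. Check it, along with holdup and kLa, against the measurements, because a numerically converged model can still omit real bubble interactions.

7. Repeat the run at progressively lower air rates with the same numerical settings, so that differences reflect aeration. Read circulation directly from each result.

8. Select the lowest rate that meets the circulation requirement and for which kLa × (C* − C) exceeds the culture's oxygen uptake rate. Here C* is the saturation concentration and C is the dissolved oxygen target. Leave a margin and confirm the choice in the reactor, since the broth changes as cells grow.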